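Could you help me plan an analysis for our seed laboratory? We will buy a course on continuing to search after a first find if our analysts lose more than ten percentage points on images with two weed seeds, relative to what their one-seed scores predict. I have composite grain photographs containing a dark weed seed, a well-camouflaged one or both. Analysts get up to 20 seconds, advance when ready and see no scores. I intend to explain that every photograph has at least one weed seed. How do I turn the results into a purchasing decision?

Change the briefing before collecting anything, so that analysts believe a photograph could be clean. Your decision depends on that more than on the statistical test.

An analyst promised a weed seed will hunt until one turns up, then feel entitled to advance. This improves one-seed scores while doing little for two-seed scores, and widens the very gap that triggers your purchase. The inflation could be about as large as your whole threshold. That is a rough guide from sparse evidence in students, but you could end up buying a course to cure a briefing.

1. Say, "There may be no weed seeds, one or two. Select any you notice and move on." Enable advancing with nothing selected, check the invitation and handouts for guarantees, and mix in some clean grain.

2. Edit every two-seed photograph into two one-seed counterparts by covering each weed seed in turn with a crop grain. Schedule the counterparts in separate blocks.

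3. Try the task on a few colleagues. For one-seed images, compare how long unsuccessful and successful searches last, treating expired trials as 20 seconds. If failures nearly always run out the clock, or ordinary grains are often selected, recheck the briefing and software.

4. Compute each analyst's loss, known as the subsequent search miss effect. Multiply the hit rate for lone dark seeds by that for lone camouflaged seeds, then subtract the proportion of two-seed images on which both were found.

5. Compare the mean loss and its confidence interval with your threshold. An interval spanning ten points leaves the decision unsettled.

6. Give management the verbatim briefing and the one-seed and two-seed scores. If you retest after training, keep the wording and see which score changed.

The answer will still reflect what analysts expect. Retain your original promise only if the real samples you are modelling come with the same guarantee, and then apply the result only to that work.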